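A competition gel assay is meant to reveal whether a protein prefers one DNA sequence. Yet flooding it with random DNA can remove the labelled sequence's signal despite a strong preference, possibly because many weak binders together leave little protein free.

Anchoring enzymes on yeast fat droplets is meant to increase their output. Anchoring several, however, can give less product than the best alone, probably because room on the droplets is limited. Both methods can disappoint when occupants are added and capacity is not.

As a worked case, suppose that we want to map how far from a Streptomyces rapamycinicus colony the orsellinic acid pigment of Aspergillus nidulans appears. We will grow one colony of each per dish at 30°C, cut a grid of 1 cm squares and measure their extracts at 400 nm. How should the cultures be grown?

Capacity here is the amount of inducer that one colony releases, corresponding to the protein or droplet surface. The occupants are fungal cells. Dense mycelium shows little induced colour, perhaps because each cell's portion is too small, so a map made on uniform nutrient agar risks understating the signal's reach. Ordinary minimal medium is already rich enough to cause this problem.

There is no separate competitor to omit, so the fungus itself must be kept thin. Make the bulk agar with potassium chloride and phosphate buffer, adding neither carbon nor nitrogen. Confine food to two 15 mm plugs, using minimal agar with 1% glucose and 10 mM nitrate for the fungus and M79 agar for the bacterium. Incubate for about seven days at a spacing where colour precedes contact, then cut the grid across both colonies.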